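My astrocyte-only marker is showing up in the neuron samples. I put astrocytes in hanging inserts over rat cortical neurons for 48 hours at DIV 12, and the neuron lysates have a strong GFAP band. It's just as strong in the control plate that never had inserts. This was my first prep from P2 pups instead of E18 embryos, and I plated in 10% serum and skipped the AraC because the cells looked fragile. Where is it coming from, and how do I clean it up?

The GFAP is almost certainly from astrocytes growing in your neuron prep, since the plate without inserts has just as much. P2 cortex brings far more glial cells than E18, and serum without AraC lets them multiply for two weeks. To confirm, stain a spare well for GFAP and MAP2, or blot an old E18 lysate alongside.

The cleanest fix is to return to E18 in serum-free Neurobasal with B-27 and GlutaMAX. If you need P2, plate on poly-D-lysine and replace the serum medium after two to four hours. Add 1 to 2 µM AraC at DIV 2 or 3, then dilute it out with half changes starting 48 hours later. Since the cells looked fragile, try 0, 1, 2 and 5 µM on a few wells first and take the lowest dose that controls the glia. Papain and gentle trituration help postnatal neurons survive, and FUdR with uridine is an alternative if AraC proves toxic. Expect a faint GFAP band even then.

AraC won't remove established astrocytes, so treat this batch as a mixed culture and repeat the experiment, because the resident glia could have masked any insert effect. Next time, finish the AraC treatment and several medium changes before the inserts go in, to protect those astrocytes.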